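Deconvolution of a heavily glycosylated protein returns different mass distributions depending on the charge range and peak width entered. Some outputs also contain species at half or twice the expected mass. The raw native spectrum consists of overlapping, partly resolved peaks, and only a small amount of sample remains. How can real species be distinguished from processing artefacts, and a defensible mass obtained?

Treat the half and double masses as artefacts until the raw spectrum supports them. They usually arise from misassigned charges, which is especially easy when glycoform spacings overlap neighbouring charge states. Reprocess the existing data before using more sample.

Start by checking each candidate's predicted peaks against the raw spectrum. A false half mass explains only alternate peaks of the true series. A false double mass uses only even charges, whereas a real dimer also gives odd charge states between the monomer peaks, usually at higher m/z. Real species should show at least three consecutive charges with a smooth envelope.

In UniDec, which is free, begin with broad limits that include the half and double masses, and measure the peak width from the best resolved feature. Native charge is roughly 0.078 times the square root of the mass in daltons, or somewhat lower, which gives a useful starting point. Then vary the charge limits by a few units and the width about twofold each way. Keep only features that persist and reconstruct the raw data well. Spacings of 162, 203, 291 or 365 Da support glycoforms, provided you did not impose them during processing.

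If ambiguity remains, spend a few microlitres on charge reduction, adding about 10 to 20 mM triethylammonium acetate to spread the charge states apart. Better still, if available, isolate a narrow m/z window and reduce its charge in the gas phase, which gives a directly assignable ladder. Charge detection MS is the best fallback for an unresolved spectrum, while mass photometry settles monomer versus dimer with nanograms. Treating 1 to 2 µg with PNGase F under denaturing conditions checks the polypeptide mass, although O-glycans remain.

Report the intensity-weighted mean mass and distribution width, with the variation across reasonable settings given separately as processing uncertainty. Include the parameters and an overlay of the fit on the raw spectrum, and assign individual glycoforms only where they are resolved.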